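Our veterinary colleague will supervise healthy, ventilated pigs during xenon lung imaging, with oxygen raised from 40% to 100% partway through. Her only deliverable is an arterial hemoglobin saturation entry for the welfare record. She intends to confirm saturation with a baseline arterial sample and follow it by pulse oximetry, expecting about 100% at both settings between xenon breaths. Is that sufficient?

Yes, her expectation is sound. A healthy pig on 40% oxygen has an arterial oxygen pressure somewhere near 180 mmHg, already on the flat top of the hemoglobin dissociation curve. Pure oxygen raises the pressure considerably and adds dissolved oxygen, but almost no binding sites remain to be filled.

Expecting a plateau does cause errors in these sessions when the quantity of interest is the xenon red cell frequency. That falls by about 2 ppm between the two settings in pigs, so someone comparing spectra would need matched oxygen or a pig calibration against oxygen pressure. Her record, however, concerns saturation alone, and she obtains it from blood and the oximeter. Whatever moves the xenon peak has no bearing on that entry, and a return to 40% or a series of intermediate levels would add nothing to it.

She should take the baseline sample, check that the oximeter has a good pulse trace, and log readings with the time and gas setting, responding to any low value as she normally would. The plan is approved as written.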